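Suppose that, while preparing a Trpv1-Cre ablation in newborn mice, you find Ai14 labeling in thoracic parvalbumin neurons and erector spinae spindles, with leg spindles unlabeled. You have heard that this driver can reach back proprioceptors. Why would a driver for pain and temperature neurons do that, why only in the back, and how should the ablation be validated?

The driver labels some back proprioceptors because they express their own Trpv1 gene as embryos, and recombination is permanent. It is selective because proprioceptors already differ molecularly by muscle target before birth, and those expressing Trpv1 belong to the Tox-positive back subtype.

1. Complete the reporter map at your study age. Score labeled parvalbumin cells in thoracic and lumbar ganglia, and labeled VGLUT1 boutons on ChAT-positive neurons. Expect contacts in the median column and few or none in the lateral column, which supplies limbs.

2. If you need subtype identity in newborns, use in situ hybridization. Tox marks back proprioceptors, while Gabrg1 or Efna5 marks most hindlimb ones.

3. As a first test for loss, compare erector spinae endings, median column boutons and T6-T9 counts in ablated pups and littermates. Labeling does not tell you how many cells will die, and thoracic totals might not register their death.

4. Keep leg spindles and lumbar counts for limb claims only, since about nine in ten L3-L4 proprioceptors are of other subtypes. Base any wider claim of sparing on the trunk results as well.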